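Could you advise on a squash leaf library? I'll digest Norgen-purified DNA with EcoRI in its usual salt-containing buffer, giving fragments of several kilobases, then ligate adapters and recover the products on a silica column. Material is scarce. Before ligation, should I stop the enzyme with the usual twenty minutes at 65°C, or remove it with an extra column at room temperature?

You needn't fear strand separation, since fragments that long stay paired at 65°C in that buffer.

A subtler question is whether heating to complete one step will spoil a later one. Stronger treatment can feed side processes, as when excess diamine linker gives a polymer that softens sooner, probably by forming rings instead of bridges. Indeed, lysing young squash leaves at 65°C in the Norgen CTAB kit recovers much less DNA than lysing at room temperature, possibly because heat extracts mucilage that impairs column binding.

But that requires leaf material in the heated tube, and your DNA will already be purified. There is no tissue left to extract anything from, whereas an extra column would lose some sample. Inactivate at 65°C for twenty minutes, cool, and ligate as usual.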